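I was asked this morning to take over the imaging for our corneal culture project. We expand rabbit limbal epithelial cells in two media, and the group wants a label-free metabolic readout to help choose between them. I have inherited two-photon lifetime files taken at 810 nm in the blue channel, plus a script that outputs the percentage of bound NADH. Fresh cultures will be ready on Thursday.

The script does the conventional thing and calls all the slow amplitude bound NADH, but these epithelial cells are packed with keratin. Its blue emission lasts about 1.5 ns and would disappear into that component without spoiling the fit. I cannot reliably mask it either, because it overlaps the mitochondria.

My priority is leaving 810 nm, as keratin becomes much more prominent from around 780 nm. On Thursday I will use 720–750 nm and detect at 450–470 nm. I lack evidence for rabbit cornea specifically, so I will step through 725–810 nm with NADH, keratin, their mixture, our cells and fibroblasts. If our cells drift toward 1.5 ns while fibroblasts do not, I will settle below that drift.

I will compare the media using distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂) and mark amplitude ratios as apparent. Either medium could alter keratin abundance, so I need an immunoblot and, ideally, keratin 14 silencing against a non-targeting control. Those can warn me of interference, but they will not give me a number to subtract.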